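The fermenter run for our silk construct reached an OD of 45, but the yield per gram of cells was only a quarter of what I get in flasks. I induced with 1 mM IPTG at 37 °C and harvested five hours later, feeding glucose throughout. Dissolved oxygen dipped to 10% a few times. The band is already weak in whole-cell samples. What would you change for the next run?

I'd induce earlier and cooler, with the glucose feed limited so that oxygen holds. My best bet is that excess glucose and oxygen shortage caused acetate to build up and suppress expression. The weak whole-cell band puts the problem upstream of lysis and purification, assuming you loaded equal amounts of cells.

1. Control the feed first. Let the batch glucose run out, signalled by a sharp rise in dissolved oxygen, then feed for a growth rate of about 0.1 per hour. Keep glucose near zero and acetate below about 2 g/l.
2. Hold dissolved oxygen at 30% or more with stirring, airflow and oxygen enrichment. If those run out, cut the feed.
3. Induce at an OD of 20 to 25, after cooling to 25 to 30 °C, which reduces oxygen demand and proteolysis. Keep the IPTG at 1 mM, and sample every two hours for eight hours, plus overnight, to find the peak.
4. Guard against plasmid loss, especially with ampicillin, which dense cultures quickly destroy. Use a fresh transformant and a short seed train containing glucose, and move to kanamycin selection if loss is confirmed.
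5. Check nitrogen supply. Silk draws heavily on glycine and alanine, so if your flasks used rich medium and the fermenter didn't, add yeast extract or casamino acids at around 5 g/l at induction.

Before running again, measure acetate in any saved supernatant. If you have viable harvest cells, plate them with and without antibiotic, since far fewer colonies with antibiotic points to plasmid loss. A blot of any time points helps too: a band that appears and then fades suggests degradation and calls for an earlier harvest.

During the next run, take some culture just before induction, dilute it into your usual flask medium and induce it alongside. Good expression there implicates fermenter conditions, while poor expression in both implicates the cells. If yield stays low, induce at an OD near 10 and build up from there.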